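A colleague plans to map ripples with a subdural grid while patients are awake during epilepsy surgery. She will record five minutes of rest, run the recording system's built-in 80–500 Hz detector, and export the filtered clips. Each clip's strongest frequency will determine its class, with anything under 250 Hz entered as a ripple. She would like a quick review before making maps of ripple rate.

The exported clips are already filtered, so whatever lay well below 80 Hz will be gone before she measures frequency. An event dominated by a 65 Hz rhythm could then be entered as a ripple.

In macroelectrode recordings during slow-wave sleep, close to a fifth of detections have raw peaks below 80 Hz, notwithstanding sharp filters and spike screening. The share for awake surgery with this detector is uncertain, so the sleep procedure is a starting point that needs a local check.

She should export one unfiltered second per event and address any 60 Hz hum. She should then read its Stockwell power spectrum at the top of the filtered Hilbert envelope, searching 60–500 Hz. About 50 events per patient will show whether low peaks are common.

If they scarcely occur, her classes can stay. If they do occur, she should first try a separate gamma map, containing events with several steady raw cycles over 12.5 ms, a low peak that outlasts baseline correction, and no distinct faster peak. I recommend proceeding once the export is changed.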